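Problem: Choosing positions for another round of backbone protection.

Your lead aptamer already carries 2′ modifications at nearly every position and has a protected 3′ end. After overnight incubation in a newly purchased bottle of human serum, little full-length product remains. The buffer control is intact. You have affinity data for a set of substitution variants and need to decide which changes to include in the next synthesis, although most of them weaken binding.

Possible cause: The bottle may be unusually rich in nuclease activity. Half-lives can shift by more than an order of magnitude among human sera, and an overnight test in an aggressive one can reject even a clinically successful oligonucleotide. Establish that redesign is needed before sacrificing affinity.

Action:

1. Save that bottle and add at least two independent human sera. None should be heat-inactivated.
2. In each, incubate your lead alongside a similar, clinically validated aptamer, such as pegaptanib's oligonucleotide, at 37 °C. Match concentration, serum fraction, PEG status and, if possible, end protection.
3. Collect a prequenched zero, then samples at 5, 15 and 30 minutes and at intervals through 24 hours.
4. Fit denaturing PAGE intensities to exp(−kt) and compare half-lives (0.693/k) within each serum.

Decision: Order new chemistry if the lead reproducibly trails the reference in reactive serum or is too short-lived for its purpose in ordinary sera. Otherwise keep it, after checking that recovered material binds. This criterion is provisional, so repeat borderline comparisons independently.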